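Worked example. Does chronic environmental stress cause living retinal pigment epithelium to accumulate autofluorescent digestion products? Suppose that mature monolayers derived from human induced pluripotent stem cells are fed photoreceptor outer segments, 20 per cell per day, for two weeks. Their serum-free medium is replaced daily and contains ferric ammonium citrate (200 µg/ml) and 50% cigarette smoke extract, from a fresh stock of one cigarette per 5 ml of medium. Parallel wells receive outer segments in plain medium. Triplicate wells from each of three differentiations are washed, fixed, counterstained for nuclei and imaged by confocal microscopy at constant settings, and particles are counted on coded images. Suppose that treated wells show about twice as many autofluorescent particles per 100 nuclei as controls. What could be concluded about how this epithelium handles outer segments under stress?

Before interpreting the particles, I would ask whether the cells survived. Half-strength extract from one cigarette per 5 ml is a tenth of a cigarette per ml, whereas prolonged sublethal exposures generally use roughly a few percent of such a stock or less. Mature RPE is resilient, but you are renewing acrolein and other reactive compounds daily, without protective serum and alongside roughly 0.6 mM iron. I would expect extensive death within the first few days.

That could easily produce your result. Dead cells retain stainable nuclei, their oxidised remains fluoresce, and undigested outer segments can stick to debris and exposed matrix. Losing half the nuclei would itself double the ratio if the particles stayed behind. Smoke tar also fluoresces and could contribute at this dose. Washing and coded counting would not distinguish these from digestion products.

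You therefore cannot conclude that living, stressed RPE digests outer segments poorly. The doubling most likely reflects a dead or dying monolayer. Titrate the extract with iron present, starting around 0.1 to 2%, and choose a dose that preserves viability, nuclear density and barrier resistance for two weeks. Then add stressed wells without outer segments, confirm that particles are intracellular, and use a rhodopsin pulse-chase to separate uptake from degradation.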